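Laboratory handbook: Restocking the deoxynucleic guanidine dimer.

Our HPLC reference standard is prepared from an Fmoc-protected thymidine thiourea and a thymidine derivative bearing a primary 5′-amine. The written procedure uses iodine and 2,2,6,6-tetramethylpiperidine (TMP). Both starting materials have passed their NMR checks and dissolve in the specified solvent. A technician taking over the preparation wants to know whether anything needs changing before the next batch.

1. Identify the attacking amine. With a secondary amine, such as a morpholino NH, TMP competes for the carbodiimide and forms major side products, so excess N-ethylmorpholine is used instead. This partner is a primary amine, for which TMP works well.
2. Run the iodine and TMP procedure as written, keeping the specified amount of base, because nothing here calls for a substitution.
3. Confirm the neutral product mass as thiourea + amine − 33.99 Da, since loss of starting material does not establish coupling. Then purify as usual.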